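Yeast can lose about nine tenths of Pex7, a carrier that ferries proteins into peroxisomes, and still deliver its cargo normally. With so much in reserve, a transport mutant can look perfectly healthy. You see its defect when you make the carrier scarce.

Now take a bacterium, Mycobacterium marinum. Restore a deleted pair of genes, and growth inside amoebae can recover although one of the proteins stays undetectable. Growth probably needs very little of it. In both organisms, you see, a normal outcome can sit on top of badly depleted machinery.

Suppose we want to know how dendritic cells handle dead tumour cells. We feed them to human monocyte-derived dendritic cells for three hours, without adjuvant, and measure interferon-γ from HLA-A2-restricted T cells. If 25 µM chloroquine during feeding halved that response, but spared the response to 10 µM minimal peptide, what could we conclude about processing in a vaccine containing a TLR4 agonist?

Look at how we would be certifying the cells: by a downstream response to a generous input. Such responses level off long before the machinery is fully used. HLA-A2 is our Pex7, and T cell activation our bacterial growth. With peptide everywhere, fewer HLA-A2 molecules probably suffice, whereas a trickle of processed peptide may expose the shortage. And there is evidence, though sparse, that this chloroquine treatment lowers surface HLA-A2 without disturbing the peptide control. That might explain little of our inhibition, or all of it.

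So we could conclude only that the response is drug-sensitive. To go further, stain HLA-A2 after the same exposure, and dilute the peptide until its response matches the antigen's. As for the vaccine, you need a fact that no analogy supplies: TLR4 stimulation can make presentation proteasome-dependent, at least for one targeted antigen. Test 0.25 µM epoxomicin and 10 µM MG132 with and without 100 ng/ml LPS, given together with antigen, and assign a route for each state.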